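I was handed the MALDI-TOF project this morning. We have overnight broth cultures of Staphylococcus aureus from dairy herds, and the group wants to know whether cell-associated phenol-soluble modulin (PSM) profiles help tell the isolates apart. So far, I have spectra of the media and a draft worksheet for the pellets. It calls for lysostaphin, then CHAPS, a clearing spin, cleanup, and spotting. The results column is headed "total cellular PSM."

I need to think about what actually reaches the target plate. Opening the cells sounds thorough, but lysostaphin followed by CHAPS gives back less PSM than CHAPS applied to whole cells. Perhaps the peptides cling to spilled proteins or lipids and leave with the debris, although that is unproven. Since the loss occurs during preparation, a mass spectrometer will inherit it, and I could mistake a weak peak for a feature of the isolate.

So I will keep the cells whole. I will pellet 5 ml, vortex for 10 minutes in 300 µl of 6 M guanidine hydrochloride, and spin at 20,000g for 5 minutes. Guanidine also strips surface PSM well and spares me the detergent, though I must desalt before spotting.

That column heading has to become "extractable surface PSM." Neither preparation earns the word "total," and their difference says nothing reliable about the cell interior.

I cannot assume the loss is equally large in cattle isolates. I will divide a pellet, try both preparations, and compare them by calibrated HPLC, since raw MALDI intensities are only loosely quantitative.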